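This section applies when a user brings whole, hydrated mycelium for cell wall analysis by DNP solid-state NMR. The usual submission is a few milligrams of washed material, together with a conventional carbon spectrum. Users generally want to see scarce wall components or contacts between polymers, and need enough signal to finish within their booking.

1. Combine about 5 mg of mycelium with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), which provides the polarization source.
2. Grind the mixture thoroughly for 10–15 minutes. Soaking or stirring of any length can give no enhancement, probably because the radical stays outside the compact wall.
3. Check the microwave on/off ratio at 99–105 ppm, because enhanced glycerol does not establish wall polarization. About 30 is a reasonable goal, though poorly established across species.
4. Regrind if the wall lags far behind the solvent, since an unenhanced wall needs roughly 900 times more averaging.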